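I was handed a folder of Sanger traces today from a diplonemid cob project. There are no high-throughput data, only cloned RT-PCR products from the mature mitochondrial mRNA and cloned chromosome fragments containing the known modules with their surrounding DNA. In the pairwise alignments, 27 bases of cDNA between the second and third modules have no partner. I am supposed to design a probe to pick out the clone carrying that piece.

Ordinarily I would copy the probe from the cDNA, but that assumes the DNA spells those bases the same way. Crowded A-to-I and C-to-U edits at a module end would cut a local alignment short, however clean the traces. I may already have the right clone.

So I will orient the clones like the mRNA and read onward from module two and backward from module three, without gaps. If the 27 bases fit apart from DNA-to-cDNA changes of A to G and C to T, I will lengthen the modules concerned and skip the probe.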